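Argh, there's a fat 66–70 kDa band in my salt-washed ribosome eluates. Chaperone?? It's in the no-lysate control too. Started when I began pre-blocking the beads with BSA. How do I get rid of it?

That's almost certainly BSA, which runs at about 66 kDa. It appeared when you started blocking, and a chaperone from your sample couldn't turn up without lysate.

The simplest fix is to stop blocking and use fresh beads. If background was acceptable before, you're done. Magnetic affinity beads often need no protein block, and 0.05% Tween-20 or 0.1% NP-40 in the binding and wash buffers usually controls sticking. You can also preclear the lysate on plain beads for 30 minutes at 4 °C.

If the block really helped, cut it to about 0.1 mg/mL, then wash the beads three to five times in your high-salt buffer and re-equilibrate before adding lysate. Move them to a fresh tube at the last wash, because BSA coats plastic too. Elute with peptide or protease if your tag allows, since SDS and low pH strip adsorbed BSA. Run the no-lysate control again to confirm that the band has gone.

To rescue existing native eluates, pellet the ribosomes through a 1 M sucrose cushion in your usual magnesium-containing buffer, for about an hour at 250,000 to 400,000 g in a small benchtop ultracentrifuge rotor. Free BSA stays on top, so remove the supernatant from the top down and rinse the pellet.

If you also care about Hsp70, blot for it, as the BSA could be hiding a real band.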